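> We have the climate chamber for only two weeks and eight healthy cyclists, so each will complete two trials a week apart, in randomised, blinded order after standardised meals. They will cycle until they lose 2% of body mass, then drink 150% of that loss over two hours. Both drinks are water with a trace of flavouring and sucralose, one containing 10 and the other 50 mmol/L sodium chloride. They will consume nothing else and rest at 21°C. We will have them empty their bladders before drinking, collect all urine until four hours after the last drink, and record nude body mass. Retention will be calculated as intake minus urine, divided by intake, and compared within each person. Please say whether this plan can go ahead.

Let's see what separates the two trials apart from sodium chloride. Drink volume could, since people sweat differently from day to day, but both trials stop at the same percentage loss and replace the same fraction of it. Drinking time and meals are fixed too. For a 70 kg rider, that means about 2.1 litres each time, with roughly 85 mmol more sodium in the stronger drink, which is enough to plausibly change urine output.

The saltier drink may taste different despite the flavouring, so blinding could be imperfect. That would matter if they drank freely, but intake is prescribed, and recognising salt is unlikely to shift hours of urine production. The salt also brings chloride and higher osmolality, but those are part of the treatment you are comparing. With no sugar and the same sweetener, there is no energy difference to alter stomach emptying.

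What about fluid that the calculation counts as retained when it has gone elsewhere? Sweat and breathing losses during rest at 21°C should be modest and similar between trials, and nude mass gives a cross-check. Fluid still in the gut is unlikely to matter four hours after the last drink. Emptying the bladder beforehand keeps earlier urine out, and the six-hour collection should capture most of the diuresis. Some extra salt and water may leave later, which just means the result describes retention at four hours.

Could the first visit change the second? A week is ample for fluid and sodium balance to recover, one heat exposure should leave little acclimation, and randomised order guards against a systematic effect. Eight people will not resolve a tiny difference, but pairing removes much of the individual variation, and this is a fivefold contrast in concentration.

None of these gives me a credible route to a misleading comparison. I would expect greater retention with 50 mmol/L, though I am less sure of the size than the direction. Yes, I am confident that the plan can go ahead as written.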